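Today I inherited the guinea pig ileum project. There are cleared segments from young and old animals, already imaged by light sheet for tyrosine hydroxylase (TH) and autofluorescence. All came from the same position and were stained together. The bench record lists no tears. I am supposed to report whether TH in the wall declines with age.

These stacks come from gut that was pulled free of mesentery and moved through many solutions. Along the way, outer muscle can lift off and take the myenteric plexus along. Nobody would necessarily see that, so the bench record settles little. If older tissue peels more readily, I could mistake damage for aging.

I'll hide the ages and start with 3D surfaces of both channels, turning each to find ledges where muscle stops. Only stretches carrying both myenteric and submucosal plexuses qualify, and slices can resolve doubtful spots. Pale staining in complete wall stays, since it could be my effect.

I also need TH on screen, or I'll enclose bright mesenteric bundles hugging the wall. I'll remove those by their path, drop mucosa and lumen, and divide summed original TH by mask volume.

I don't know how large either bias is, so I'll measure before and after trimming and compare how much each age group loses. Before writing "fewer fibers," I'll need fiber length too.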